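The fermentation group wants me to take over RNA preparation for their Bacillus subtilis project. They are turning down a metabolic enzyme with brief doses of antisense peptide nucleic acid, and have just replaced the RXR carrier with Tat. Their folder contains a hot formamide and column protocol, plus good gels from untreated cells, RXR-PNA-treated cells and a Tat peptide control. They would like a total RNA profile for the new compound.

None of those gels contains RNA from cells given Tat and PNA as one molecule. That is the treatment known to throw off the apparent sizes of 23S and 16S after hot formamide, even with cleanup. The RXR conjugate and the lone peptide would be expected to look good regardless. This behavior is known from Salmonella, so I need to find out whether it applies here.

I will treat cultures with targeting and scrambled Tat-PNA, keep another untreated, and send half of each through their protocol. The rest will be stabilized in RNAprotect Bacteria, pelleted and given 5 minutes at room temperature in pH 8.0 TE with 0.5 mg/mL lysozyme. Bacillus has a thicker wall, so I must confirm that this releases enough RNA. Next come 3.5 volumes of RLT and ethanol to 60%. Everything goes over miRNeasy columns, so the column cannot explain a difference.

Then I will run 80 ng per lane on a 6% polyacrylamide, 7 M urea gel and stain with SYBR Gold. If both conjugates move the bands only in the formamide halves, the extraction is responsible and we switch to lysozyme. Any future conjugate gets its own check.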